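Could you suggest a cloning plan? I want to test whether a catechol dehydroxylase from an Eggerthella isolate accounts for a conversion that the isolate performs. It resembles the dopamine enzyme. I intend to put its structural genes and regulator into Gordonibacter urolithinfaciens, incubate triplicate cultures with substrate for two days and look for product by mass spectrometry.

Enlarge the insert to include that cluster's complete accessory set. In this host, the E. lenta dopamine and catechin enzymes are inactive with only subunits and regulators. That need is unproven for yours, but a short insert could make you reject the correct enzyme.

Read the whole locus, out to the ends of any tandem array, and keep the accessory genes even if they look unrelated or are not induced by substrate. Clone them with the subunits and regulator in your first construct, then compare product formation with the donor and an empty-vector strain.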